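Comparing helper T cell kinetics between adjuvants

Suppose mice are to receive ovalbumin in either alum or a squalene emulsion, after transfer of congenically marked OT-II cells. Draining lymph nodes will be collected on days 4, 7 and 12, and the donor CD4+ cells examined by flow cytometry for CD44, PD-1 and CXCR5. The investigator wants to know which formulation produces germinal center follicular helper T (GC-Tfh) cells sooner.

The first harvest may well precede the germinal centers themselves. In the draining nodes of influenza-infected mice, cells become PD-1^hi CXCR5^hi before GCs form, while their Bcl6 is intermediate and far below the level that gate later reaches. If the same happens here, an adjuvant could win on surface staining without producing GC-Tfh cells any sooner. Findings vary among laboratories, and the pattern is not established for protein immunization, so build the following check into each arm.

1. Choose one harvest shortly before GCs form and another at their peak, adjusting the schedule if the adjuvants differ in pace.
2. Determine GC status at every harvest. Count GC B cells by flow, and examine sections from parallel nodes for GL7+ IgD-negative regions. No population should be named GC-Tfh without this evidence.
3. Separate donor CD44^hi CD4+ cells into CXCR5-negative, intermediate and high populations on the PD-1/CXCR5 plot. Use the same boundaries and cytometer settings throughout.
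4. Stain intracellularly with a Bcl6 antibody and record the mean fluorescence intensity (MFI) of each population and of naive host CD4+ cells. Intensity is the essential measurement, because two populations can be equally positive while holding very different amounts of protein.
5. Compute (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). A value close to 1 indicates that the high gate has only intermediate Bcl6.
6. Tabulate raw MFIs with the ratios, and compare the early high gate with the peak high gate. The denominator may shift during the response, and no ratio has been validated as defining a GC-Tfh cell.

The outcome determines how to rank the adjuvants. Where the high gate fills only once GCs are present, use conventional gating. Where it fills earlier but already has roughly peak Bcl6, rank them by GC B cell counts and imaging. Where its early occupants have intermediate Bcl6, rank them by the first harvest showing both raised Bcl6 and GCs.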